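# Measuring spike entrainment during cerebellar tACS

## Where does the usual score go wrong?

During cerebellar transcranial alternating current stimulation (tACS) in anesthetized rats, cells in presumed motor thalamus often fire at two phases about 180° apart. This bimodal pattern dominates at 80–125 Hz, near maximal entrainment. Expect it in roughly three quarters of responsive cells around 100 Hz.

Opposite phase vectors cancel, so the ordinary phase-locking value (PLV) understates locking. Equal peaks score near zero however sharp they are, and a 2:1 split cuts the score to a third. Pairwise phase consistency and the Rayleigh test also suffer from this cancellation.

Differently oriented Purkinje cells responding on opposite half-cycles might produce the peaks, but this has not been shown.

## What should I compute?

For every cell at every frequency, plot the phase histogram and compute both scores from the N spike phases θ:

- PLV1 = |mean(exp(iθ))|
- PLV2 = |mean(exp(2iθ))|

Doubling the phases aligns opposite peaks. Each score's 99th-percentile chance level is about 2.1/√N. A workable, conservative rule, though not a proven best one, is to call a cell responsive when the larger score exceeds 4.2/√N.

Call a significant response bimodal when PLV2 exceeds PLV1. Significant PLV2 alone is insufficient, because one sharp peak raises both scores. The label describes histogram shape rather than wiring, and unequal opposing inputs can look unimodal when locking is weak.

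One workable way to remove stimulus artifact before detecting spikes is to subtract a moving 40-cycle average. A notch filter at the stimulation frequency leaves harmonics behind.

## When is ordinary PLV enough?

It suits single-peaked responses, which dominate at low frequencies and above about 150 Hz, so PLV2 cannot replace it. Averaged across responsive cells, it also still locates the best frequency. With motor cortex stimulation in anesthetized rats, bimodal thalamic responses are rare, although that evidence is preliminary.

Whether the pattern occurs in awake animals, in humans or at cerebellar sites other than crus II is not established.

## How do I decide for my recordings?

Compare both scores with the cutoff. If PLV2 passes and is larger, inspect spike waveforms and residual artifact across phases, since artifact or spike loss can mimic bimodality. If clean, use PLV2; otherwise, fix artifact removal and rescore. If PLV1 passes and is larger, use it. If neither passes, report no detected entrainment at that spike count.

If you cannot inspect the raw recordings, report both scores, judge responsiveness from the larger, and mark bimodal responses as unchecked for artifact.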